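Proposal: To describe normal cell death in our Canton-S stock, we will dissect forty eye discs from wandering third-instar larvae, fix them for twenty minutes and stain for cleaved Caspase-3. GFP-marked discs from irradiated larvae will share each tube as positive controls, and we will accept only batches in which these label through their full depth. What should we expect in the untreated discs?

Review: Poor antibody penetration is the usual fear, but your full-depth criterion covers it. My concern is that the control and the sample represent different things, one provoked and one spontaneous. Detecting a provoked response shows that a method runs, without showing how much everyday activity escapes it.

Expect bright irradiated discs and quite possibly almost empty Canton-S discs. It would be tempting to call normal apoptosis negligible, yet Caspase-3 can give exactly that picture while overlooking dying progenitors.

Before calling the baseline low, stain a separate tube of siblings with anti-cleaved Dcp-1, starting at 1:200. Find the furrow with phalloidin and inspect confocal stacks immediately anterior to it, where Dcp-1 can show a band that Caspase-3 misses. I cannot promise you one, since labs disagree and nobody knows why. Report the marker, the position of any signal and the fraction of anterior eye-field pixels labeled. Should Dcp-1 also be nearly blank, write that little apoptosis was detected under these conditions, without declaring it absent.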